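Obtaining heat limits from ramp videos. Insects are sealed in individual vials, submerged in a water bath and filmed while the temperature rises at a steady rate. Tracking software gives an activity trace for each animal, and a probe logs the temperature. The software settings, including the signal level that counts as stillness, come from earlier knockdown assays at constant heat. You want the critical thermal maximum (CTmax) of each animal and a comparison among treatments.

The usual approach subtracts the largest signal from motionless animals and takes the last nonzero activity as the endpoint, but a single bubble, speck or flicker after coma makes that endpoint late. Missed twitches pull the other way and can make static knockdown much too early. On a long ramp in warming water, however, false detections probably outweigh them. With a threshold borrowed from static assays, report overestimated CTmax as the likelier bias, even if your static scores run early.

Temperature error equals ramp rate multiplied by timing error, so a detection eight minutes late at 0.25 °C per minute adds 2 °C. The evidence is narrow and the cause is inferred, so no general correction exists. Establish the direction for each assay as follows.

1. Estimate noise for each species and assay. Run dead insects or empty vials through the whole ramp to see whether noise rises with temperature.
2. Sum activity in bins of about 15 seconds, subtract the threshold and set negative values to zero.
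3. Plot activity against measured temperature. Expect a peak and then a collapse, and watch the video wherever an endpoint falls well beyond it. Tightly clustered endpoints may mark a shared artifact or the end of filming.
4. Score a subset from every assay and treatment by eye. Calculate automated minus manual values, and test for method effects and method-by-treatment interactions.
5. Also score the last crossing of the vial's midline, using the same definition for software and observer, such as the body centre. Report how many animals never cross.
6. Compare total distance moved. Like crossings, it can reveal treatment effects that last movement misses.

Until they are validated, treat the endpoints as relative measures, since treatment rankings often survive. The upward bias may not apply to dry arenas or better noise filtering.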